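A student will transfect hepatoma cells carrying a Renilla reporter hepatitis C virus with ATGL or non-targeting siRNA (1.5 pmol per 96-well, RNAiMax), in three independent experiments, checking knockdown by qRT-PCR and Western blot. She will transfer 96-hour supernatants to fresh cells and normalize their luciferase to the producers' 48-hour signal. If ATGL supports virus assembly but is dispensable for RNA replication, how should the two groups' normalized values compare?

I picture a producer cell that is already replicating viral RNA when the siRNA arrives. The dose is roughly 15 nM in a typical 100 µl well, which is ordinary, and the control cell meets the same lipid reagent. Over the next day or two, ATGL message and then protein fall. Renilla keeps reporting viral translation and replication, so if ATGL is dispensable for those, the 48-hour signals should be similar.

My first concern is whether the cell is still depleted when it makes the particles that get measured. Virus released before knockdown takes hold could dilute the effect, as could ATGL recovering late. However, siRNA silencing commonly lasts about four days in these cells, and early particles lose infectivity at 37 °C, so the harvest should be weighted toward the depleted period. Erasing the difference would require most surviving virus to come from cells with normal ATGL, which is unlikely with a good knockdown.

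I also think about the two days between the denominator and the harvest, when the cells grow crowded and use up their medium. Both groups experience this, so it matters only if ATGL depletion causes a substantial late loss of cells or replication. In nutrient-rich medium I would not expect that, and the premise excludes a direct replication defect. Finally, the fresh cells receive some residual siRNA with the virus, but after four days little active complex should remain, and any ATGL silencing there should leave replication intact. Their luciferase should therefore track the infectious particles transferred.

I expect the normalized value to be lower with ATGL siRNA than with the non-targeting control, because recipient luciferase falls while producer luciferase stays about the same. Its size will depend on the depth of knockdown and how limiting ATGL is. That result would indicate reduced infectious virus production, consistent with the proposed role in assembly.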